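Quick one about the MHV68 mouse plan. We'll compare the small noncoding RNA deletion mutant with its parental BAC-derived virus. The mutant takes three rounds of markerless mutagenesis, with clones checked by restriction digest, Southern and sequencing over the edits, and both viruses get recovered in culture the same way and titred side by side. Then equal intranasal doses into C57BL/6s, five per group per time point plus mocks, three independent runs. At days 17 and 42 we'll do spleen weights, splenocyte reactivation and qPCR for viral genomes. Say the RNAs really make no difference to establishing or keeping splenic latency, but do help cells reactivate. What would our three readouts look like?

The three readouts measure different things. Spleen weight reflects the lymphoid expansion accompanying latency, qPCR measures viral DNA whether or not it can reactivate, and the reactivation assay requires a cell both to carry the genome and to resume virus production.

One concern is that three rounds of mutagenesis could introduce a distant mutation that digests and local sequencing miss, or that the edits could disturb neighbouring M1 or M2 expression. To change the prediction, such a defect would have to impair splenic colonisation or reactivation appreciably. Gross rearrangements are already screened out, a consequential stray point mutation is fairly unlikely, and nothing given indicates altered neighbouring expression. Whole-genome sequencing and transcript measurements would strengthen the eventual attribution without changing the expected pattern.

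Another concern is that poorer reactivation could reduce reseeding and so lower genome load. However, the splenic reservoir expands mainly through proliferation of latently infected B cells, and the premise is that establishment and maintenance are unaffected. Lytic DNA should contribute little by day 17, and mechanically disrupted cells plated in parallel would confirm that preformed virus is negligible.

At day 17, both viruses should therefore give similarly enlarged spleens and similar genome loads, while the mutant gives a lower frequency of reactivating splenocytes. By day 42, spleen weights should have fallen towards mock values, with genome loads lower but still matched. Reactivation is normally very low by then, so the mutant will be lower if it is measurable, but both may sit near the detection limit. Mocks should be negative in both viral assays. The informative result is reduced reactivation despite equal genome load, clearest at day 17.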